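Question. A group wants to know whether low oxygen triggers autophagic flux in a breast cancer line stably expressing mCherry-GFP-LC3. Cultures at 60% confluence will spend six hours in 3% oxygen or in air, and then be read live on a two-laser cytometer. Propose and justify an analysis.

Model answer. The obvious normaliser is itself a substrate of the pathway, and a baseline that shifts with treatment distorts whatever is expressed against it. Glycated collagen, for instance, can seem unusually extensible merely because its repeat spacing starts shorter.

Here the baseline is mCherry, which lysosomes destroy after GFP goes dark. Its six-hour decline can approach that of GFP, leaving GFP/mCherry almost flat despite real flux. Since laboratories' findings conflict, I would check both colours over time.

I would score them separately, exposing cells carrying mCherry-GFP without LC3 to identical conditions to correct for nonspecific effects on fluorescence. For each colour, R is the reporter line's low-oxygen-to-air intensity ratio divided by the control line's. Then 1 − R(GFP) measures autolysosome formation and 1 − R(mCherry) measures degradation. Both should be positive if low oxygen induces complete flux.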